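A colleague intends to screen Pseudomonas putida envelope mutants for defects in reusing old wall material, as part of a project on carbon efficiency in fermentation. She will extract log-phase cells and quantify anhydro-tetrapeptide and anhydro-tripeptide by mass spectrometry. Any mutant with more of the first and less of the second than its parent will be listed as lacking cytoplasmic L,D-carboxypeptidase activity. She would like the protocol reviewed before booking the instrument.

The extraction can stay, but the scoring rule claims too much. In Acinetobacter baumannii, that pattern follows loss of either the carboxypeptidase ElsL or the periplasmic transpeptidase LdtAb. In the second case, the fragments are thought to mirror a wall that has no tripeptide stems. She should extend the protocol as follows.

1. Above all, she should add UDP-MurNAc-tetrapeptide to the compounds measured in each extract, with UDP-MurNAc-pentapeptide to show that precursors are detectable. In A. baumannii, the tetrapeptide precursor is plentiful without ElsL but undetectable in the parent or the LdtAb mutant.

2. For hits that accumulate it, she should delete the muropeptide permease gene ampG and compare each double mutant with the ampG deletion alone. If the defect lies in trimming imported fragments, the anhydro-tetrapeptide difference should disappear from cells and supernatant. This cannot sort the hits by itself, since a transpeptidase mutant's response to blocked import has not been settled.

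3. She should purify the proteins from those candidates' intact genes and test for removal of the terminal D-alanine from tetrapeptide substrates.

4. For hits without the precursor, she should isolate sacculi, digest them with muramidase and compare them with the parent's. Loss of 3-3 cross-links and tripeptide stems points toward a transpeptidase. Loss of side-wall labeling by a fluorescent D-amino acid would support that.

Is the precursor check certain to work in P. putida? No. It separates the two defects in A. baumannii ATCC 17978 grown in LB at 37°C, but it is unproven in her organism and medium. She can test it by running defined deletions of the predicted carboxypeptidase and transpeptidase genes under her own conditions.

She should book the instrument with both precursors and those controls included, and leave each hit unassigned until its follow-up is complete.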